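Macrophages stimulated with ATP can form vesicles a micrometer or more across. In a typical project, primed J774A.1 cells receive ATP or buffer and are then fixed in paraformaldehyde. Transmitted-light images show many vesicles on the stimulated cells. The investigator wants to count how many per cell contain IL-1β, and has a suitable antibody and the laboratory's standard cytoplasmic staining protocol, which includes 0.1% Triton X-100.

The Triton concentration is about 170 times what these vesicles need. They remain fragile after fixation, and just 0.01% SDS with 0.004% Triton can detach them while the cells stay put. The standard protocol could therefore make a strong ATP response look negligible.

Permeabilize instead with 0.0015% SDS and 0.0006% Triton X-100 in PBS for 8 minutes at room temperature. Wash once, gently, without pipetting onto the cells. Block in 5% serum and apply each antibody for an hour, omitting detergent from every remaining solution. In confocal stacks, count positive vesicles above 0.5 µm that lack DAPI-stained nuclear fragments.

Even this procedure can remove roughly half the vesicles, so the counts are lower bounds. Estimate retention by dividing transmitted-light counts per cell after staining by those just after fixation. Process both groups identically, and also report the fraction of cells bearing vesicles, since secretion is unsynchronized. The recipe has limited validation, so confirm that internal IL-1β signal exceeds that of no-detergent and isotype controls.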